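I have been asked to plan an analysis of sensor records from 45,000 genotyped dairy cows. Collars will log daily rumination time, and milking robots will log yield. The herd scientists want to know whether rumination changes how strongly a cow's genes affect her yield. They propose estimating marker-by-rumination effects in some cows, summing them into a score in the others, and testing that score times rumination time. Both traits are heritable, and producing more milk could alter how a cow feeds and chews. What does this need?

The collar reading is what troubles me. If yield modifies genetic effects on rumination, the reading contains g×yield, where g is a genetic value. The interaction score picks up g, so their product holds roughly g²×yield. I would be predicting yield from itself, and a sizeable reverse interaction would give a false positive.

I need rumination's additive polygenic score, S_rum, which has no g×yield in it. In 80% of the cows I'll estimate its weights, along with those for yield's additive and interaction scores. In the rest I'll test the product in:

yield ~ S_add + rumination + S_int + S_int×S_rum + covariates

Then I'll exchange the traits, redo the scans and test, and correct for both tests. A lone hit would only hint at direction, as the other test might be too weak.

Our scores may be poor, so I'll start by simulating realistic traits on these cows' genotypes, with no interaction and with each one-way interaction. The herd scientists get a direction from me only if false positives sit near 5% and power is useful both ways.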